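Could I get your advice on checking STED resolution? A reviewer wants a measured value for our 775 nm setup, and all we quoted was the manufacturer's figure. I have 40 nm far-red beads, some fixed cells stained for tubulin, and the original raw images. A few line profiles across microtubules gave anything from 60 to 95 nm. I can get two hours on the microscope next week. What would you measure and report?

I'd report the full width at half maximum (FWHM) of isolated beads, backed by a measurement from your original images. Antibody-coated microtubules are themselves about 50 to 60 nm wide, so your spread is unsurprising.

Beforehand, sonicate the beads, settle them sparsely on a poly-L-lysine coated #1.5 coverslip, and use your usual mountant. Let the microscope warm up, then spend 20 minutes checking beam overlap and that the beads deplete well. Take an hour for several fields in confocal and STED, using 10 to 15 nm pixels and the paper's objective, depletion power and gating. Use the remainder for pairs of identical tubulin frames.

Fit 30 to 50 single beads in unprocessed images, and report the mean, standard deviation, number, fit model and settings. Bead size broadens the result slightly, so quote it uncorrected and state the diameter.

Run Fourier ring correlation on the drift-corrected tubulin pairs, using the 1/7 threshold. This gives a resolution in cells, often somewhat worse, and is your fallback if the beads bleach. For the original single frames, use decorrelation analysis in Fiji, provided the pixels were about 25 nm or smaller.

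You could write: "Lateral FWHM was X ± Y nm (N beads, 40 nm diameter), and decorrelation analysis of the raw images gave Z nm."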